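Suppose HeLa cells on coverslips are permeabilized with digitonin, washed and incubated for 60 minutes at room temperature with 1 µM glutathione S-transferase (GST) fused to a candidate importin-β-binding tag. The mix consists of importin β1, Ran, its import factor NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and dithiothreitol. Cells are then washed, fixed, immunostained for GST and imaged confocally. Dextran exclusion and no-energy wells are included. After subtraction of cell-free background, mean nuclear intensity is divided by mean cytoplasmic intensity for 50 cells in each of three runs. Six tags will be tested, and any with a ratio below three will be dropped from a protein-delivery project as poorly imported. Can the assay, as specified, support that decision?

The mix looks able to drive import, since a tag that binds importin β directly needs no importin α, and Ran, NTF2 and energy are supplied. GST dimerizes, so passive entry should be slow, and the dextran and no-energy wells cover leaky nuclei and energy-independent accumulation. So the nuclear signal should be informative.

But what are we dividing it by? In an intact cell, cytoplasmic intensity represents cargo that hasn't been imported. Here the plasma membrane is open, so that pool is the 1 µM bath, and we wash it away before fixing. What remains in the cytoplasm is mostly cargo stuck to membranes and cytoskeleton, plus nonspecific staining. Subtracting cell-free background removes neither.

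That might be tolerable if it were the same for all six tags, but I can't assume so. Importin-binding tags tend to be basic, and differences in charge or hydrophobicity could change their retention considerably. Imagine two that both give a nuclear signal of 600, with cytoplasmic residues of 100 and 300. They score six and two, and we drop the second despite equal import. A weak importer that washes out cleanly could even pass on a denominator near zero. More cells would only make that bias more precise, and having control wells doesn't repair a cutoff applied to this ratio.

Stickiness might matter for delivery eventually, but it isn't poor import, so the assay as scored can't support that decision. I'd keep the wells and replace the ratio and its cutoff, ranking tags by intensity inside the nucleus, excluding the rim, minus each tag's own no-energy value. That requires identical staining and unsaturated imaging settings within each run. Then drop only the tags whose energy-dependent accumulation is consistently low across all three runs.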